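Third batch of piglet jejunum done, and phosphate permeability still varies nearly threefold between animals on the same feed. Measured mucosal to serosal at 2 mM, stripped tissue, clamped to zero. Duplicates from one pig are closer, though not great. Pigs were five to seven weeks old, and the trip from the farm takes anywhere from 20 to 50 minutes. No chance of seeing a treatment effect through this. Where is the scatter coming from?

I'd first suspect active transport varying between pigs, then the trip, assuming the tissue travels excised.

- At 2 mM, even saturated carriers can supply much of your flux. Check their share by reversing the same gradient in paired pieces. Passive flux is symmetric, so if absorption is larger, the difference estimates active transport, and serosal to mucosal flux divided by concentration estimates permeability.
- Jejunum deteriorates quickly. Rinse it at the farm, carry it in ice-cold, pregassed buffer, and fix the time from death to mounting, or euthanise on site.
- Barrier function and phosphate transport change after weaning. Standardise age and days since weaning, and split littermates across treatments.
- Stripping damage and sampling position probably explain the duplicates. Use one measured site and average three or four pieces.

Meanwhile, plot existing flux against trip time, age and conductance. Flux rising with conductance suggests leak, while scatter at similar conductance suggests transport. If it persists, compare treatments within each pig where possible, or block by litter and batch.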